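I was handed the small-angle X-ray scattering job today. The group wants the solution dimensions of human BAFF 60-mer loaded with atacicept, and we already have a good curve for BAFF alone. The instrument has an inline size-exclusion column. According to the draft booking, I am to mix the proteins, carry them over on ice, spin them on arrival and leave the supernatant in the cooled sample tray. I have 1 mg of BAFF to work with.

That schedule would probably buy me a curve of free atacicept. Almost all of this complex comes out of solution on ice, so the arrival spin would remove it. It dissolves again at room temperature, which means I should keep any cold pellet and warm it before blaming crosslinking.

I need about 10.5 mg atacicept, in a total of roughly 330 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. I'll first make sure that a chilled droplet clears on the bench. Then I'll ice the rest for an hour, pellet it at 4°C, check the supernatant for BAFF and take the pellet up in room-temperature buffer. Staying warm throughout is also reasonable, but sends more free receptor onto the column.

The booking must change so that the final spin, tray, buffer, column and capillary are all at room temperature.

I can't assume a yield, so I'll rehearse on a portion. Early elution won't exclude aggregates either, so I want a gel and negative-stain images beside bare BAFF before trusting any radius.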